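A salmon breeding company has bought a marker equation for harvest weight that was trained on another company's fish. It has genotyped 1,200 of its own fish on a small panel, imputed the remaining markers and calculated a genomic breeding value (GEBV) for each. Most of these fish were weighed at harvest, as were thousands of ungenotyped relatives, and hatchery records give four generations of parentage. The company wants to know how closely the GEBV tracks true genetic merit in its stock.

Give the GEBV its own estimated residual variance, and let that residual covary with the residual for weight. The reason follows from how the score is made.

With marker effects b and true genotypes x, the ideal score is Σbx, which is fully heritable. Observed genotypes contain errors d, so the company actually holds Σbx + Σbd. Much of the second term does not follow the pedigree relationship matrix A, and misrecorded parents make even the first depart from it. Therefore write:

GEBV = mean + g + ε

weight = fixed effects + a + e

The additive effects (a, g) have covariance G ⊗ A, with G unstructured, and accuracy is r = cov(a,g)/√[var(a) × var(g)].

GEBV heritability is h² = var(g)/[var(g) + var(ε)]. Setting var(ε) to zero swells var(g) to roughly var(g)/h², turning r into roughly r√h². At h² = 0.5, about 30% is lost. Wrong parentage can also leave the same inherited deviation in both ε and e, and omitting that positive covariance should inflate r. Both biases are theoretical expectations, so check them with a constrained refit.

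To estimate the terms:

1. Exclude any training fish, keeping ungenotyped relatives and all four generations.
2. Fit each equation's GEBV alone. If h² is clearly below one, check parentage, sample identity and imputation.
3. Fit both models jointly by REML, requiring only positive definite matrices. Start from univariate variances and small covariances, with var(ε) at least 5% of GEBV variance.
4. Where the data support them, add maternal genetic and permanent environmental effects for weight, making G an unstructured 3 × 3 matrix.
5. Only if var(ε) converges to zero, fix it near zero and drop cov(e,ε).
6. Report r from the direct effects, alongside h² and both standard errors.

This model cannot rescue poor data or an equation unsuited to the stock.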